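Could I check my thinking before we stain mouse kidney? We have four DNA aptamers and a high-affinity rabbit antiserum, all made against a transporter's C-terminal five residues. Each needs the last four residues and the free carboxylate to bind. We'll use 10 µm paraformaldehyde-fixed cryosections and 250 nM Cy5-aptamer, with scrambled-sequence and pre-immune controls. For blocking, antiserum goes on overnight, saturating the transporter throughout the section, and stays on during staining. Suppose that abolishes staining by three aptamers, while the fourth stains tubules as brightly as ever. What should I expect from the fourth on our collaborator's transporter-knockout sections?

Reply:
The hopeful interpretation would be that the fourth aptamer reaches the transporter at a spot the antibodies leave open. Your mapping leaves essentially no room for that. Every reagent needs the same four residues and terminal carboxylate, a target little more than a nanometre long, and an antibody gripping it would bury what the aptamer must touch. Incomplete penetration cannot explain it either, given saturation throughout the section.

Might the fourth simply outcompete the antibodies? At 250 nM, a very tight aptamer could capture sites as they fall vacant. But high-affinity antibodies bound overnight should vacate slowly, and free antiserum remains present to refill them. Competition might allow partial staining, whereas completely undiminished brightness would require nearly wholesale replacement during the incubation.

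Blocked sections also receive everything else in rabbit serum, including nucleases and DNA-binding proteins. Those could remove staining without any epitope competition, but your pre-immune control covers that, and it would concern the three that disappeared. For the blocking mixture to create the fourth's signal, perhaps through aptamer binding to deposited IgG, the new staining would have to replace the lost staining at coincidentally equal brightness. That is possible but unlikely.

What remains is that the fourth is bright because it binds something else in the tubules. It can recognise the peptide perfectly well in a binding assay while its tissue signal comes overwhelmingly from another partner in fixed kidney. A dark scrambled control would not exclude this, since scrambling also destroys the fold responsible for unwanted binding. A convincing tubular pattern would not exclude it either, because many abundant proteins are restricted to particular segments. If the transporter contributed much of the signal, covering it should have caused visible dimming.

I would expect the fourth aptamer to stain the knockout tubules about as brightly as wild type, in much the same pattern. I am quite confident of that, and would read its resistance to blocking as evidence of off-target staining.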